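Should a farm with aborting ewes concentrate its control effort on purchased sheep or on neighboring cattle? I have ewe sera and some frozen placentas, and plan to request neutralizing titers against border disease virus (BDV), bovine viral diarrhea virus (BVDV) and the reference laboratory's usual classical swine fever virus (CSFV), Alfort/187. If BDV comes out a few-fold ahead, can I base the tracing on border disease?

Those titers arise because antibodies to one pestivirus cross-neutralize others, so the winner depends on which strains are offered. With the Italian ovine pestivirus, a CSFV relative, BDV generally beats genotype 1 strains like Alfort/187, whose titers sit in the tens. Genotype 2 titers typically run into the thousands, but your request would never reveal them. That picture comes from pregnant ewes around six weeks after experimental infection, and isn't established for older or mixed infections on farms.

Ask the authorized laboratory to include genotype 2 Catalonia01 straight away, preferably with the ovine virus, and to give individual endpoints for all strains. If either stands far above BDV and BVDV, suspect a CSFV-related infection and have the veterinary authority rule out CSFV, which these titers cannot reliably do.

Submit the placentas for an RT-qPCR specific to the ovine virus. That identifies it, whereas a CSFV RT-qPCR also comes up positive on such tissue. Order the extra tests now, and choose where to trace once they are back.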